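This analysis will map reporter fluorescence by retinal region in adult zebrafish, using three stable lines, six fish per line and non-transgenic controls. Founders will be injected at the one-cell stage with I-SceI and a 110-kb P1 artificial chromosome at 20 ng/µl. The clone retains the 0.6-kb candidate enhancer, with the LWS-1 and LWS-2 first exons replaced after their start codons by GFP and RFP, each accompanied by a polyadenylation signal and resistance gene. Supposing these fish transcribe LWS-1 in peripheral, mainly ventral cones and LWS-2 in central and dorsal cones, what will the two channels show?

The signal starts with transcription from the integrated clone, so I would first ask whether foreign sequence or a foreign location could redirect it. The resistance genes could dampen nearby promoters, and the insertion site could cause silencing or variegation. To change your map, though, these would have to override regional control similarly in independent lines. That is unlikely with 110 kb that keeps the shared enhancer, both promoters and their order, especially as inserting after the start codons preserves the upstream sequences. Differences in brightness or patchiness are much more likely. A fragmented insertion could lose a reporter or the enhancer, but should stand out as one discordant line, and founder mosaicism does not carry into the stable lines.

Next, the RNA could run from the upstream LWS-1 unit into LWS-2 and give red signal in the wrong cells. The polyadenylation signal should end most transcripts, however, and any that escape would translate a distant downstream RFP very poorly. Each message should therefore yield its own free fluorescent protein, which stays in the cone that made it and fills the cell body instead of being targeted to the outer segment like opsin.

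Finally, the protein can outlast its message, so a cone that has switched from LWS-2 to LWS-1 could briefly carry both colours. Persistence over days could blur the boundary, but would hardly redraw established adult domains. Your non-transgenic fish will show how much photoreceptor autofluorescence reaches each channel.

I expect GFP in the long-wavelength members of double cones in the peripheral retina, most extensively ventrally, and RFP in the same cone type in central and dorsal retina. The domains should be largely complementary, perhaps with some double-labelled cells where they meet. Read them as maps of where each promoter is active, since green and red brightness are not comparable measures of opsin abundance.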